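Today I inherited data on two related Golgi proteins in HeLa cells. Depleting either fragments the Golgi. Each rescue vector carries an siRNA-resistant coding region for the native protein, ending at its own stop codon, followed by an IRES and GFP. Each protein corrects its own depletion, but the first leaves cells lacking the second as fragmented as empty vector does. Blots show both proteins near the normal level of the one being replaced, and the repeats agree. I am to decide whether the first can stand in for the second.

Before accepting a failed swap, I want to know what protein the cells actually made. A fluorescent fusion can rescue its own knockdown and still be too impaired to cover for a relative. If these were fusions, I would have to repeat the experiment with untagged protein before claiming any difference.

Here, translation ends at the native stop codon, and the IRES starts GFP as a separate protein. The fluorescence simply tells me which cells received the vector. Nothing is attached to either Golgi protein, so I can read the experiment in the usual way.

The necessary controls are already in the folder. The first protein is active, since it corrects its own depletion, and the blots show adequate expression. The second protein rescues its own depletion, so that defect is reversible.

I will plot each rescue beside the unrescued knockdown and control cells, then report that the first protein does not replace the second in maintaining Golgi structure at this expression level. I will keep the claim to that direction and readout. No new constructs are needed.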